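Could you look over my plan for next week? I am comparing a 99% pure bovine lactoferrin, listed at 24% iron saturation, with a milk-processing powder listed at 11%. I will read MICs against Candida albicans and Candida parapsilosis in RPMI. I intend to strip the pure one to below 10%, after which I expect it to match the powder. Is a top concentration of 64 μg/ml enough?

Go up to about 1,024 μg/ml. If your pure protein is intact and the powder is rich in fragments, stripping may leave it around 16-fold weaker, probably because certain fragments are much more active. That estimate is provisional, so check your own lots.

Look for fragments by SDS-PAGE at 2 and 100 μg, confirming by MALDI-TOF. Assay both products together in untreated, stripped and iron-loaded forms, with protein and iron remeasured. Read the source effect between stripped samples and the iron effect within each product. Inactivation by iron alone cannot show that capacity explains potency.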